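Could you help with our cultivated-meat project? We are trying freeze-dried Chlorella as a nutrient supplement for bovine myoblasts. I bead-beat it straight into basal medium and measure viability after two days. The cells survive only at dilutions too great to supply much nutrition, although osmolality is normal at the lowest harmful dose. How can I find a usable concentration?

Wash the powder before beating it. Dried-on growth medium may be limiting your dose, and normal osmolality does not exclude washable toxicity. Suspend gently at 10% w/v in isotonic medium, pellet as slowly as practical and repeat. Restore the volume, then homogenise at 4°C. Titrate this beside unwashed extract and both saved washes for two days, matching starting-powder doses. Tolerance can improve by orders of magnitude, but the gain varies, the culprit is unidentified and myoblasts may respond differently. Compare protein and pigment across fractions to check that you are not discarding the nutrition.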